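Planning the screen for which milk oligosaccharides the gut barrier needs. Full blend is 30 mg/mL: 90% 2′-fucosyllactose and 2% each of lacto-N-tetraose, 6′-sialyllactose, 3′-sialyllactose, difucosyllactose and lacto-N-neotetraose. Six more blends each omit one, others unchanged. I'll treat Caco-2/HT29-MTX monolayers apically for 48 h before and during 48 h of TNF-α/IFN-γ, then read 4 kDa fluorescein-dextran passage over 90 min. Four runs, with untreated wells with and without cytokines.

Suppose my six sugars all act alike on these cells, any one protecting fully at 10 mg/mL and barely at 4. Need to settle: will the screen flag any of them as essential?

Let's write down what each well receives. The full blend contains 27 mg/mL of 2′-fucosyllactose and 0.6 mg/mL of each other sugar. Because the six act alike, we can add their concentrations and compare the total with our dose response.

If we omit any minor sugar, we still have 29.4 mg/mL, nearly three times the fully protective dose. If we omit 2′-fucosyllactose, we have only 3 mg/mL, below the level that barely protects. That omission changes both the composition and the total dose, and the tenfold drop is enough to erase protection by itself.

So the screen will flag 2′-fucosyllactose as essential, even though it is entirely replaceable. Its omission wells will leak about as much as the cytokine-only wells, while the other five omissions will look like the full blend. To separate identity from amount, we should bring each omission blend back to 30 mg/mL with the remaining sugars, which means 6 mg/mL each when 2′-fucosyllactose is absent. We should also run the complete blend at 3 mg/mL. Under our assumption, every topped-up blend will protect and the diluted complete blend will fail, showing that no particular sugar is required.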